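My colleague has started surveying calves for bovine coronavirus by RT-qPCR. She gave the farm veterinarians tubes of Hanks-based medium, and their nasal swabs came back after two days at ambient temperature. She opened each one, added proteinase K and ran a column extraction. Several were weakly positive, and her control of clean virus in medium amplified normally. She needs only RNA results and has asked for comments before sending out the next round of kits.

The change most worth trying is to move the proteinase K into the outgoing kits, dissolved in water. Her swabs currently spend two days with the RNases in nasal mucus before digestion starts, and no column recovers RNA that has already been destroyed. Her control contains no mucus, so it cannot reveal this. Simply supplementing the Hanks-based medium is a poor fix, because losses can persist there despite the enzyme.

She need not worry about the enzyme spoiling in a clinic cupboard, as it tolerates roughly a fortnight in unbuffered water. I suggest this workflow.

1. Make each tube up to 1 mL with nuclease-free water and 20 µL of 20 mg/mL proteinase K, and label it with a two-week expiry.
2. Have the veterinarian immerse the swab immediately and return it in time for processing within three days.
3. Leave the lid on for half an hour at 37°C and another half hour at 75°C. Keep the usual containment until inactivation has been shown with her equipment.
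4. Extract as before. Direct amplification requires fully inactivated protease and costs a few cycles, which her weak positives cannot spare.

This approach rests on limited SARS-CoV-2 evidence, so neither stability in calf samples nor better detection is assured. She should add intact control virus to new and aged tubes at two concentrations, one barely detectable, both with and without pooled calf nasal fluid. Tubes should sit for zero, one and three days at the hottest temperature expected, then be extracted with a reference kept in commercial RNA stabilizer. At ideal efficiency, the fold loss is 2^ΔCq.

She should also give diluted old and new enzyme an hour to digest BSA. A stronger remaining 66 kDa gel band with the old enzyme signals lost activity. Paired swabs from the same calves should confirm the switch, and any culture or antigen work will need its own swab.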